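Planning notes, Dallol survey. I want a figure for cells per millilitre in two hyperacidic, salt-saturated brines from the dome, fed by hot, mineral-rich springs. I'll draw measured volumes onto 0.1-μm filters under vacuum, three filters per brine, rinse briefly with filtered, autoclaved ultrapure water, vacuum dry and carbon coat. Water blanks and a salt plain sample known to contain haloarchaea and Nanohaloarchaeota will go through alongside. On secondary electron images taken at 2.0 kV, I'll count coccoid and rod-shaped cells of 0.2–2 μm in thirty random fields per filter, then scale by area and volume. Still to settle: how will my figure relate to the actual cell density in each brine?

Let's start with what the detector sees. Secondary electrons at 2.0 kV report surface shape, and a carbon-coated mineral sphere can look just like a carbon-coated coccus. As hot, mineral-rich brine cools and evaporates, it can deposit rounded silica and iron-bearing particles squarely within our 0.2–2 μm window, including fused pairs and elongated forms that resemble dividing cells and rods. Our rinse removes soluble salt but leaves silica, and diluting the acid may precipitate more iron.

Now let's imagine that both brines are sterile. We would still see coccoid objects on all three filters, clean water blanks, and convincing cells in the salt plain sample. Everything would appear to have worked, because neither control contains the dome's minerals. For scale, with roughly 200 mm² of filter, 100 μm² fields and 10 mL of brine, just one mimic per field becomes 200,000 cells per millilitre. Real cells are likely to be very scarce or absent under this combination of acidity and salinity, so mimics could readily dominate.

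We also have an error running the other way. Ultrapure water can rapidly burst unfixed haloarchaea, so we could lose many genuine cells, including those in the positive control, while retaining the minerals. That matters for recovery, but we can't expect it to balance the false counts.

Our figure will therefore most likely be a large overestimate, potentially made up entirely of mineral particles, and the lysis means it isn't even a secure upper bound. We should call it a count of cell-like particles. To get at cells, we should fix in a salt-matched solution before rinsing, check recovery with spiked brine, and run X-ray elemental analysis on candidates at a higher voltage. Since the coating and filter both supply carbon, we want nitrogen and phosphorus without dominant silicon or iron, supported by DNA evidence above extraction blanks.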